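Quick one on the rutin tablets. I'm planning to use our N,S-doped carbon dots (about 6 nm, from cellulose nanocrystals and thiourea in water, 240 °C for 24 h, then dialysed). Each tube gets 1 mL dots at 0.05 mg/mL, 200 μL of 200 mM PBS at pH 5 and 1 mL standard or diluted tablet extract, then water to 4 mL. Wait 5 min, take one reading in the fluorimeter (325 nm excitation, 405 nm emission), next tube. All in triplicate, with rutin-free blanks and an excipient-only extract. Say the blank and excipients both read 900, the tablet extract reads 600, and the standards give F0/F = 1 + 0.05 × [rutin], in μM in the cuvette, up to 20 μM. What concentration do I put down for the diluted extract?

Put down 40 μM rutin for the diluted extract, which is about 24.4 mg/L as anhydrous rutin.

Your F0/F is 900/600 = 1.5, so the concentration in the cuvette is (1.5 − 1)/0.05 = 10 μM, comfortably in the middle of your calibration. The extract made up 1 mL of the final 4 mL, so multiply by four. The excipient-only extract matches the blank, which means the excipients need no correction.

Bleaching of the dots at 325 nm would also lower the signal, but to pass for rutin it would have to be appreciable during a reading and greater in the samples than in the blanks. Each tube sees the beam once, for a few seconds, and carbon dots are generally stable over much longer exposures. Your blanks and standards get the same treatment, so any slight loss cancels in the ratio.

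To get the content per tablet, multiply 24.4 mg/L by your earlier dilution factor and the original extract volume in litres, then divide by the number of tablets extracted.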